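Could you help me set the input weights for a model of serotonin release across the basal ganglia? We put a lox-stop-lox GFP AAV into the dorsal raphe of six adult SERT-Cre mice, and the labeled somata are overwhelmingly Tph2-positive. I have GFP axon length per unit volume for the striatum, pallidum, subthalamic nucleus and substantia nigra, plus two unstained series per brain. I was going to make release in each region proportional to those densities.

GFP density includes axons from any neurons that expressed the vector without Cre. Expect very roughly 1–10% of labeled ascending axons to be non-serotonergic despite convincing somata. Their distribution among targets is poorly known, so a uniform discount could leave a false input in your model.

1. Label a spare series for GFP, serotonin and the serotonin transporter (SERT).
2. Image all four regions as confocal stacks, using a 63×/1.4 lens and a one Airy unit pinhole. Accept an axon only when SERT or serotonin accompanies it across successive planes.
3. For each region and mouse, calculate confirmed density as GFP density × (colabeled GFP length ÷ total GFP length).
4. Give weights only to confirmed terminal fields with tortuous, varicose fibers. Scrutinize the weakest inputs, where a few stray axons count for most.
5. Tabulate GFP-only length separately, since some may be faintly stained serotonin axons. Check staining in nearby GFP-negative serotonin fibers at matching depth, and examine injected Cre-negative controls.

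Finally, rerun the model with the unconfirmed length included to see whether any prediction depends on it.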